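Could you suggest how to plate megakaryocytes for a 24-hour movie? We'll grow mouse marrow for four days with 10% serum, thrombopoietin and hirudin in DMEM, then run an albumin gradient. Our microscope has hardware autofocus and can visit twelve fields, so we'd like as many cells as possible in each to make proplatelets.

Focus drift is what people usually dread overnight, but your autofocus covers that.

Think instead about the handover from growing cells to putting them to work. When the work requires a lull in the cell cycle, yesterday's growth stimulus can become a hindrance. Your cells mature by cycling in serum, whereas nearly all proplatelets emerge in G1. Carrying serum forward could fill your fields with cells that stay round.

Leave maturation as it is, then wash gently without serum as soon as the cells come off the gradient. Plate immediately in warm, serum-free DMEM. More can then form proplatelets, probably because they stall in G1, and even marrow cells can do without hirudin under these conditions.

Other groups' results are uneven, so pilot this against complete medium with three independent preparations and constant thrombopoietin. Count living cells as well as proplatelet-bearing ones, and switch if you really get more to film.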